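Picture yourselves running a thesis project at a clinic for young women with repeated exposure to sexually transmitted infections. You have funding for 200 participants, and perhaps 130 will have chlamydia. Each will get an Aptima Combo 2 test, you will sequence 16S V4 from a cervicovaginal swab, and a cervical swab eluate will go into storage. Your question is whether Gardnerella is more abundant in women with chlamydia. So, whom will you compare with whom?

Some high-risk women who test negative at the clinic have chlamydial DNA in their specimens, and your sequencing can find it. We have that from only a small number of confirmations, but it should change how you handle those seventy apparent controls. Your instinct will be to say that the clinical test is more sensitive, so the reads must have leaked from another library. Follow that instinct and you erase your clue that a control is mislabeled.

Instead, once you have excluded equivocal tests, name your variants with a database that resolves Chlamydia trachomatis, such as RDP trainset 18. Pick out the negative women with reads, and go to the freezer. Extract their cervical eluates and run chlamydial 16S rDNA qPCR, three wells each. Why another swab? Because nothing that happens between libraries can make it positive.

Notice that nobody moves the other way, since sequencing catches only about three infections in five. Flag the unconfirmed women and leave them as controls, put the confirmed women with your cases, and then test Gardnerella.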